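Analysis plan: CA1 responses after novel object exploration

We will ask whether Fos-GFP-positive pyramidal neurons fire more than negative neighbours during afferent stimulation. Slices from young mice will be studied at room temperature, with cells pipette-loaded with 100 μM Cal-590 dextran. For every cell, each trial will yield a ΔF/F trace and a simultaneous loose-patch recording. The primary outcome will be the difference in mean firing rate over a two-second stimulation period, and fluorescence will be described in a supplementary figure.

Comparing these groups needs extra care when firing is inferred from calcium signals, because reporter-positive cells in such slices give smaller peak ΔF/F for the same spikes. Here every cell has a loose-patch recording. Its spikes are counted electrically, so the rates can be compared directly, with no optical calibration or rescaling.

1. We will classify cells from the GFP image using a threshold fixed in advance, and conceal the labels from the person analysing the recordings.
2. We will apply the same quality criteria to all cells, requiring a stable recording and spikes clearly separated from noise. Exclusions will be listed by group.
3. We will remove stimulus artefacts using the same blanking window throughout, detect spikes in the electrical trace with one procedure, and inspect the waveforms.
4. We will divide each trial's spike count by two seconds and average over trials for each cell. Valid trials without spikes will count as zero. Positive and negative neighbours will be compared at the same stimulus strength.
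5. We will average cells within each group for each mouse and take the positive-minus-negative difference. The main estimate will be the mean of those differences with a 95% confidence interval across mice, so that cells from one animal are not treated as independent replicates.
6. For the supplementary figure, we will process all movies with identical background subtraction and baseline rules. Transient rate, amplitude, duration and integral will be shown separately and labelled as fluorescence measurements. Shared processing is appropriate because this figure describes only the measured signal.

The conclusion about firing will rest on the electrode counts. We will report the rate difference in spikes per second as measured, and conclude that positive cells fire more under this stimulation if its interval lies above zero.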